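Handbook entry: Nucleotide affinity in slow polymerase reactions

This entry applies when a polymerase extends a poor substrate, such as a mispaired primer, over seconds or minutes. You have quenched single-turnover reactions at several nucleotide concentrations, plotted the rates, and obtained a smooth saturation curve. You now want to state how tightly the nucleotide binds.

Measure binding independently before calling the midpoint, K½, an affinity. Even with fast release, K½ can exceed the net Kd severalfold, possibly because a second nucleotide accelerates chemistry. Evidence for this is narrow, so test your own enzyme.

1. Attach a fingers-domain fluorophore to report closure. Verify activity and fidelity, because labels can alter both.
2. Titrate nucleotide into enzyme with excess dideoxy-terminated DNA, starting far below K½. Correct for dilution and inner-filter absorption. With chemistry blocked, the fit gives the net Kd.
3. Fit stopped-flow rates to kobs = kclose[N]/(Kground + [N]) + kopen, where [N] is nucleotide concentration, holding free magnesium constant. Kground/(1 + kclose/kopen) should reproduce the titration.
4. Trap released nucleotide with excess unlabelled enzyme on extendable DNA to confirm kopen.
5. Collect matching fluorescence and quench data with a normal primer, because the dideoxy end can change binding.
6. Fit everything globally by numerical integration to reconcile binding with product formation. Add nucleotide activation only if simpler models fail.
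7. Report the ground-state Kd (Kground), net Kd and K½ separately, naming the primer, because they are different quantities.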